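To learn which mutations an essential gene tolerates, geneticists edit bacteria and sequence the survivors. Sequencing too soon counts doomed variants as successes, probably because spare enzyme keeps the cells going for a while. Further growth exposes the losses.

To protect proteins from freezing, biochemists screen for additives that stop cloudiness increasing after thawing. A low dose can pass that test while leaving nearly all the protein insoluble. Both shortcuts declare victory before the real requirement has been tested.

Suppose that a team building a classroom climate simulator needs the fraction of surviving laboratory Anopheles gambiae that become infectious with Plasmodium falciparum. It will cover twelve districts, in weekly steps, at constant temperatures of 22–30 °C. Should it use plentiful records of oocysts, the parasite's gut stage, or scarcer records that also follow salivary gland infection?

Oocysts offer the same premature good news as the early sequence or the steady cloudiness, because the parasite must still reach the glands. Relying on them would make the hottest districts look too infectious.

The scarcer records are better, since heat goes on killing off the infection's chances after it takes hold. Virtually all oocyst carriers become gland-positive in moderate warmth, but above 28 °C the share plummets, to about one in seven at 30 °C, a provisional laboratory figure. The team should calculate this conversion at each temperature, dividing final gland prevalence by oocyst prevalence, and enter it as its own multiplier alongside establishment and development speed.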